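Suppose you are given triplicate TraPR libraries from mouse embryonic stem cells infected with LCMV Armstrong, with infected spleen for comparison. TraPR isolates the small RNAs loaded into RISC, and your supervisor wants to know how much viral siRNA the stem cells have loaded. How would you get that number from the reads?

Most of you would total the viral reads of 21–23 nt. That may overshoot. In spleen, reads from segment ends bearing a non-templated 5′ G peak at 20 nt, and in these stem-cell libraries, 21-nt terminal reads land right inside your window. Are they debris, or did Dicer make them? That remains open, so keep the ends in your reference. Allow soft-clipping, flag terminal reads with that G, and count every replicate with and without them. When your conclusion changes, show both numbers. When it holds, use the usual total.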